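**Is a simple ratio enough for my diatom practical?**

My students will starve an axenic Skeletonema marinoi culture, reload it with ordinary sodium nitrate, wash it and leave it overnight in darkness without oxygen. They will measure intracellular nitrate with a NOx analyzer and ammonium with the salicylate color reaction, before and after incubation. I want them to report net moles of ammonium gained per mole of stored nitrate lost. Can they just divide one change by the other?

**Best answer**

Yes, that division gives exactly the quantity you describe.

There is a similar experiment in which the simple ratio misleads. When this diatom is starved and reloaded with nearly pure ¹⁵N-nitrate, its store can end up only about half labeled. Someone who then counts only ¹⁵N-ammonium, while measuring the loss of all nitrate, misses the unlabeled product and sees a false hole in the budget. In that design, the labeled product has to be divided by the store's measured starting ¹⁵N fraction.

Your class is using ordinary nitrate, and both assays measure totals. There is no tracer to dilute. A nitrate ion is counted the same way whether it outlasted starvation, came with the seawater or came from your stock bottle, and the color reaction detects the resulting ammonium equally well in each case. The top and bottom of your ratio are already on the same footing.

Have the students express both changes in moles per vial and report (final ammonium − initial ammonium) / (initial stored nitrate − final stored nitrate).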